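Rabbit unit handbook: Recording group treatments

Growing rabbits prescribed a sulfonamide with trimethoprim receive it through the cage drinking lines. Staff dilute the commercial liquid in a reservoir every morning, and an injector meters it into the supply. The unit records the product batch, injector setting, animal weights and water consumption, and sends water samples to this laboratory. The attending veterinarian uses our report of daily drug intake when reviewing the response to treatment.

1. Quantify both active ingredients in water from several cage drinkers. A satisfactory sulfonamide result cannot vouch for trimethoprim, most of which may never arrive, probably because it precipitates. This applies even to freshly mixed, homogeneous stock with organic diluent.

2. Collect drinker and reservoir samples before each refill and roughly 1, 4, 8 and 12 hours later, because lines can take half a day to approach target.

3. Express results as fractions of target. A lasting deficit in one ingredient indicates selective loss, and the reservoir result shows whether it begins before the injector.

4. Calculate each daily dose as Σ(concentration in mg/L × interval intake in L/kg), because both quantities vary through the day.

5. Enter "not determined" for anything unassayed. Footnote its nominal dose and warn that delivery may have been far lower. Losses are too poorly characterised across systems to justify correction factors.

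6. Check daily for sediment, then flush and resample after treatment, because trimethoprim can persist for days.

7. Where delivery is low, ask the veterinarian about another formulation or a more dilute reservoir with faster injection. Repeat both assays to confirm improvement.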